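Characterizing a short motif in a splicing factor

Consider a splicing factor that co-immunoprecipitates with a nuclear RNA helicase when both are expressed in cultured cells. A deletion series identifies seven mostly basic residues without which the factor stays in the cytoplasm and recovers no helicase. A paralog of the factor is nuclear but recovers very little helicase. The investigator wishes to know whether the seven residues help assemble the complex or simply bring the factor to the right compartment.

It seems natural to attach a viral nuclear localization signal (NLS) to the deletion and see whether association returns. Its return, however, does not establish an import-only role. The added signal is itself a short basic motif and may replace the missing one in binding, even from a distant position. Converting the whole motif to alanines is no better, since that also destroys import and needs the same rescue. The two functions must be separated inside the native motif.

First, align the motif with the four-residue core of the classical monopartite NLS. Importin depends on the basic first, second and fourth residues and is most tolerant at the third. For a bipartite or nonclassical signal, tolerant positions must be identified separately.

Second, alter that third residue alone, supplying no additional NLS. Prepare an alanine mutant and a milder one, here borrowing the third residue of the paralog's NLS.

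Third, confirm by imaging that each mutant is nuclear, and compare its helicase recovery with that of wild type and the deletion. This is the decisive step. A nuclear mutant that loses the helicase implicates the motif beyond import, whatever a rescue shows. Mutants that retain it demonstrate only tolerance of those substitutions, since the basic residues might serve both functions.

Fourth, convert the paralog's own NLS into the factor's motif, verify unchanged localization, and look for increased association. Try every candidate site, because an adjacent folded domain can block access. Even a weak gain is supportive, while failure says little.

Support for this approach is narrow and comes from qualitative work with overexpressed proteins. How often rescue misleads is unknown, and mimicry remains a hypothesis. Running the rescue beside the point mutants will show whether they disagree for your protein. Flanking regions may also contribute, and these assays establish neither direct contact nor importance in the organism.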